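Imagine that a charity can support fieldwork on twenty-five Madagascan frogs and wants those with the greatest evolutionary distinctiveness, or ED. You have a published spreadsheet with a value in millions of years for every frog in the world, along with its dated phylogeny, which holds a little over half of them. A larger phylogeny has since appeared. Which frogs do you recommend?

Most people would sort the spreadsheet, but that treats scores calculated from branches and scores imputed for absent frogs as equivalent. Discounting everything for sparse sampling fails too, because the tree-derived values may be fine.

The error depends on how the gaps were filled. Expect a genus or family mean to be around forty percent too generous. Expect a share of the relatives' existing ED to fall short by a third to a half. A hybrid can be right on average yet inflate species that are really missing.

So label each score by its origin. Then take the newer phylogeny, fix its topology, constrain each missing frog to its genus or family, and sample complete dated trees. On each, divide every branch's length by its number of descendant species and sum from root to tip. Rank the medians, and only then select Madagascar. If you cannot recalculate, seek independent divergence dates before an imputed score settles anything.

Researchers have not all found the same pattern, so plot old scores against new and see what holds for frogs.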